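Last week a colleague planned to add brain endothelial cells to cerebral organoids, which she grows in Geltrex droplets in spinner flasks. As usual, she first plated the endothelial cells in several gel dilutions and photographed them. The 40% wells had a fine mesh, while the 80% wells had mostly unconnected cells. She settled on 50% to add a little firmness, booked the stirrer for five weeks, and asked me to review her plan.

I would start at 80% Geltrex. Her plate shows growth in gel alone, but around an organoid the droplet is a temporary carrier. As it degrades and the tissue expands, endothelial cells reach the surface and form networks there, so the poor 80% wells do not disqualify that concentration. The droplets must also survive handling and agitation. Even 60% breaks easily in shaken plates, making 50% a poor bet under stirring. Spinner flasks may shift the threshold, so she should stir organoids at 70%, 80% and 90%, count intact droplets, and stain the tissue for CD31.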